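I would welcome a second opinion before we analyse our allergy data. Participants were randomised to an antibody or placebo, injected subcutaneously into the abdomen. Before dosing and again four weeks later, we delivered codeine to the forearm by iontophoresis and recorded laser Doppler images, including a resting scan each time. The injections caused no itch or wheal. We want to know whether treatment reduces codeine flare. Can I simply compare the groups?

Go ahead and compare the groups, adjusting for each person's flare before treatment. At each visit, take the resting scan's pixel mean plus two standard deviations as your threshold. Convert the contiguous pixels above it around the codeine site to square centimetres, using the same time after challenge for everyone. Regress the week-four area on treatment group and the pre-dose area. The group coefficient and its confidence interval answer your question.

I would ask for more if you had just injected the patch you were imaging. Skin can then flare without itching or whealing, over roughly 3 cm² after 100 µl of intradermal saline and 6–7 cm² with 1 mg furosemide. You would need scans of the pretreatment alone to interpret the challenge. Not every laboratory finds the same thing, so pilot that for yourself if you move to local dosing.

Your injection went into the abdomen four weeks earlier, and its local flare cannot appear in these forearm images. Your placebo group already supplies the comparison you need.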